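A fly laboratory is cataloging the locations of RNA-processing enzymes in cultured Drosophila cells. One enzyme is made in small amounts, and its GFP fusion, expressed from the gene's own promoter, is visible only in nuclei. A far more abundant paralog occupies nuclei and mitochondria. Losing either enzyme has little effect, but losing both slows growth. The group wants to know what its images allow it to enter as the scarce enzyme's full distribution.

The usual approach is to image wild-type cells as sensitively as possible, but this treats an undetected pool as an absent one.

Consider how the image forms. A compartment's brightness is roughly g × (C + B), where C is the light from the local fusion, B is cellular background, and g represents illumination and gain. Raising g brightens both terms, so a small C can remain lost in the variation of B. A more informative experiment changes C.

C depends on expression, and it can also depend on whether an untagged, redundant paralog is present. Wild-type images sample only one state of each variable. It follows that you should vary them separately, giving priority to the paralog, whose removal requires no artificial promoter.

First, obtain a verified, healthy paralog knockout, avoiding the sickly double mutant. Transfect it and wild type in parallel with the native-promoter fusion. Next, vary expression by giving wild-type cells a strong-promoter fusion. Estimate B and set thresholds from cells of each genotype carrying only mitochondrial dye, and use the tagged paralog as the positive control.

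About a day later, image both genotypes with g held constant and exposure chosen for mitochondria. Judge overlap within single optical sections, since projection merges different depths. Score the proportion of positive cells per preparation.

If both manipulations reveal mitochondrial fluorescence, targeting is supported. If only strong expression does, mistargeting remains possible. Because each manipulation can change C, neither measures the normal pool, so catalog locations together with their conditions. Likewise, a stable native-promoter line with no signal excludes nothing.

Finally, measure the enzyme's transcript in the knockout to detect compensation, and seek wild-type organelle proteomics or compartment-specific rescue. This reasoning identifies no mechanism, including competition for import. Its experimental basis is narrow and comes from plants, so test a second allele or put the paralog back.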